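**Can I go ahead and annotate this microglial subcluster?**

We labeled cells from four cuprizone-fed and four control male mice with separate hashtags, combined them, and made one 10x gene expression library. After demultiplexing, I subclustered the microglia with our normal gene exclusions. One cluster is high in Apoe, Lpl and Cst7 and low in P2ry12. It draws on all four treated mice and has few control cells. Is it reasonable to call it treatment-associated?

Yes. Annotate it and test its abundance as you normally would.

A cluster dominated by one condition deserves extra suspicion when each condition was prepared as a separate library. Genes such as Cmss1 and Cdk8 can then be elevated across all cell types in one preparation and pull its cells apart from the rest. In that design, you would look for matching shifts in unrelated cell types and keep the suspects out of PCA, together with Gm42418 and Malat1.

Your eight mice share one library, however. Their cells went through capture, amplification and sequencing together, so a difference between libraries cannot have produced this cluster. There is no second library to screen against, and no reason to redo the clustering on that account.

The markers also fit a familiar microglial response, and every treated animal contributes. Calculate the fraction of each mouse's microglia in the cluster and compare the groups with the mouse as the replicate. For expression changes, sum microglial counts per mouse and use edgeR or DESeq2.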